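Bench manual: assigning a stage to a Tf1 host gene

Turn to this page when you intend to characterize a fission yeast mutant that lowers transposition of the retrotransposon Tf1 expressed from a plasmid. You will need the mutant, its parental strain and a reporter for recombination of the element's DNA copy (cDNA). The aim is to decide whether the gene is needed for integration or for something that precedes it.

1. **Prepare three control elements in the parent.** Use wild type, a frameshift that removes integrase, and an integrase active-site mutant. In this system the frameshift retains about half of normal recombination, and stable, inactive integrase about two-thirds. Relying on the frameshift alone can make an impaired host look acceptable.

2. **Use one reporter and at least three independent isolates each.** A shared reporter keeps construct differences out of the comparison, and the isolates show how much scores vary.

3. **Validate the controls.** Both mutants must transpose at background level. The active-site mutant must also contain normal amounts of integrase, or it would partly mimic loss of the protein.

4. **Induce controls and candidates together for four days in liquid.** Plate dilutions and calculate recombinants per viable cell. This exposes roughly twofold losses that replica printing overlooks.

5. **Choose the baseline.** Take the active-site mutant whenever it reproducibly exceeds the frameshift. When they agree, the frameshift is sufficient.

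6. **Set the cutoff from your replicate scatter.** One usable recipe averages three active-site mutants and excludes strains below 60% of wild type, although it is not known to sort hosts more accurately.

7. **Immunoblot every candidate for integrase and Gag, the structural protein.** Set aside strains with either down twofold or more, because acceptable recombination can coexist with poor expression.

8. **To claim a noncatalytic role for integrase in a host, test both mutant elements there.** The frameshift also removes residual integration events scored as recombinants, so it cannot answer this alone. An active-site value above it indicates a noncatalytic contribution, and a matching value points to catalysis.

9. **Assign the next experiment.** Low recombination does not prove an earlier block, so send low scorers for cDNA measurement. Advance strains that pass both recombination and protein tests to integration studies.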